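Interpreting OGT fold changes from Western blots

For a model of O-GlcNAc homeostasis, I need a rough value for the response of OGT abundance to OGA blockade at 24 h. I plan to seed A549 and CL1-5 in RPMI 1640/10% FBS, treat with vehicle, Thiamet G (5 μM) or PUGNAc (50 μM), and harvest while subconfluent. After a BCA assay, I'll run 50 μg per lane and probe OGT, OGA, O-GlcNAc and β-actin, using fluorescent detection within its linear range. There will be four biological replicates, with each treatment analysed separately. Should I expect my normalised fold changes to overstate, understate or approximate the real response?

Blocking OGA raises protein O-GlcNAcylation, and cells compensate by making less OGT and more OGA. Both doses should inhibit OGA strongly, and 24 h is long enough for that feedback to show at the protein level.

Could some of the OGT change come from another drug target? PUGNAc also inhibits the lysosomal β-hexosaminidases, so it will have off-target activity at 50 μM. To distort your value, though, a day's accumulation of lysosomal glycoconjugates would have to shift OGT by an amount comparable to the direct O-GlcNAc feedback, and there is little reason to expect that. Thiamet G is also more selective for OGA by roughly four orders of magnitude and should leave those enzymes essentially untouched at 5 μM. Because you analyse the treatments separately, any peculiarity of PUGNAc cannot enter the Thiamet G estimate.

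The measurement itself is sound. Detection within the linear range avoids compressing the ratios, β-actin abundance should be stable over this treatment, and subconfluent harvesting limits density effects. The O-GlcNAc blot will confirm inhibition, and four biological replicates are enough for a rough parameter.

Your normalised fold changes should approximate the real response, with OGT falling below vehicle levels. Use the Thiamet G value for each cell line in the model, with PUGNAc as corroboration.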